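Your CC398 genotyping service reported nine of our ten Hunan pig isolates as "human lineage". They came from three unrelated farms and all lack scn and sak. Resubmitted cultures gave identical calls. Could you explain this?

Most likely your isolates belong to China's separate animal-adapted CC398 clade. The lineage SNPs recognise the livestock clade prevalent in Europe and North America, so "human" only excludes that clade and does not establish a human source. Three unrelated farms and the absence of scn and sak fit the regional clade, although human-lineage strains can also lose the prophage carrying these genes.

Less likely, variation under a primer or probe is producing a reproducible miscall. Identical results on resubmission make a sample mix-up unlikely, but cannot exclude this.

The best test is to sequence one discordant isolate per farm, plus the tenth isolate, at about 50-fold coverage. Confirm CC398, inspect the assay sites, and build a recombination-masked core genome tree with international references and Chinese animal and human genomes. Include methicillin-susceptible isolates, which make up most of the regional clade. If the bases match our calls, the tree will show whether yours cluster with Chinese animal isolates or within a human clade. If they differ, the assay needs correcting. Sanger sequencing across the targets is a cheaper check for miscalls.

Meanwhile, test for tet(L), erm(B) and aac(6')-aph(2''), which together support the regional clade, though no single gene is decisive. Include tet(M), but it mainly marks the classic livestock clade, so a negative does not exclude livestock association. Report the nine as "CC398, scn and sak negative, outside the classic livestock clade by SNP assay, host lineage unresolved". Please send us the submission numbers and any sequences so we can review the calls.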